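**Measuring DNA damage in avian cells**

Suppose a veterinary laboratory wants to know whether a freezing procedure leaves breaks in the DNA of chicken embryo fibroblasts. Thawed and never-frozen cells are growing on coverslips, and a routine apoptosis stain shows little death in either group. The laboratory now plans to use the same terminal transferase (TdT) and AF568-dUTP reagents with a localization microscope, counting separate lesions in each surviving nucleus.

Counting requires different reaction conditions. Partial labelling reveals an apoptotic nucleus, whereas an isolated end without a fluorophore simply goes unrecorded. TdT apparently adds natural nucleotides far more readily than bulky fluorescent ones, so a one-hour reaction rich in natural dNTPs can leave entire tails unlabelled. The remedy is to let the dye nucleotide dominate and allow much more time.

1. Pre-extract the cells, fix them and wash.
2. Apply about 100 µL of TdT buffer per coverslip, containing **50 µM dye-dUTP, 10 µM total natural dNTPs** and roughly 4 µL of TUNEL kit enzyme.
3. Hold at **37 °C for 12 hours** in darkness and high humidity.
4. Give three PBS washes and a 30-minute block. Any EdU click reaction and immunostaining follow.
5. Repeat on equally damaged samples with different dNTP concentrations and durations. Select the region where background-subtracted cluster numbers flatten and a control lacking TdT remains low. Brightness is secondary.
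6. Test specificity, since TdT also extends other free 3′ ends, including those at replication sites. Neocarzinostatin (200 ng/mL, one hour) should raise overlap with Ku or MRE11. Hydroxyurea (1 mM, four hours), which stalls forks with little breakage, should not. Confirm that these doses and the antibodies suit chicken cells.
7. Correct for crowding by randomly relocating one channel's clusters inside each nucleus about 20 times. Calculate observed overlaps divided by mean randomized overlaps, for which 1 means chance, and compare with untreated cells.

The recipe rests on qualitative optimization, and nucleotide competition is an inferred explanation. Absolute efficiency is unknown, as is whether the dNTPs are best supplied at 10 µM in total, at 10 µM each, or not at all. Step 5 therefore matters in a new species and must be repeated for another dye. Apoptosis scoring does not need the extended reaction, and small analogues such as BrdUTP or EdUTP may not either.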